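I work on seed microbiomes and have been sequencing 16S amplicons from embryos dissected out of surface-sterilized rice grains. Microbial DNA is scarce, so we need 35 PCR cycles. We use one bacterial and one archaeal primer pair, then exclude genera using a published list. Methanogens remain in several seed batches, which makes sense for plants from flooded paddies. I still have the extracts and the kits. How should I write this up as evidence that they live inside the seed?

Hold that claim until you have sequenced controls with your archaeal pair. Methanogens can appear in extraction blanks, and your list would miss them because such lists come chiefly from bacterial surveys. The paddy connection makes them plausible without showing where their DNA came from.

1. Extract fresh embryos alongside final rinse water, mock dissections and extraction blanks, and add no-template reactions. Test the old kits too, as a partial check on the first run.
2. Amplify everything with both pairs, and sequence even the reactions without bands.
3. Compare counts and prevalence of exact methanogen variants before filtering, which inflates the survivors' shares.
4. Where a blank shares a variant, check whether a neighboring or co-sequenced sample rich in it could have leaked reads.
5. Cross-check with SourceTracker, using controls as sources, and confirm key variants in an independent extraction.

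Describe variants that recur in embryos but not in controls as probable residents, and those similarly represented in controls as possible contaminants. Yours may well be real, but for now their origin is unresolved.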